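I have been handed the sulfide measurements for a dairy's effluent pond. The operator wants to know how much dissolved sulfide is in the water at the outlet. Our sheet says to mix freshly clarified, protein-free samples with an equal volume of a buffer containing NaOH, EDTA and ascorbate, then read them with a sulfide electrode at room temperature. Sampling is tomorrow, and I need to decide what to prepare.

Make up the buffer as written, ascorbate included, and use the normal electrode calibration. I paused over that ingredient because it causes trouble when sulfide has to be released from protein by heating. In NaOH at 80 °C it sharply reduces the yield, and the alkali does that job without any reductant. For such samples I would heat with just trisodium phosphate, SDS and zinc.

These samples contain no protein, however, and they stay at room temperature. The sulfide I want is already dissolved, so there is no release step whose yield could suffer. Each ingredient has a useful job here. The hydroxide keeps sulfide from escaping as gas, the EDTA binds metals, and the ascorbate protects against oxidation by air.

Tomorrow I will prepare fresh buffer and mix it one to one with both samples and standardized sulfide solutions. I will plot electrode potential against the logarithm of concentration, read the samples promptly at the same temperature as the standards, and report dissolved sulfide from that line.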